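To learn whether the nutrient L-serine prolongs yeast survival, biologists need something similar that yeast cannot use in its place. Its mirror image, D-serine, seems ideal. At high doses, however, it too extends survival, for unknown reasons, making the nutrient's benefit look smaller.

Microscopists likewise use fluorescent dextran as a passive yardstick for proteins gathering at the division spindle of nematode embryos. Dextran gathers there as well, and nobody knows why. Dividing by its signal can wipe out real enrichment. Both yardsticks do some of what they were meant to measure.

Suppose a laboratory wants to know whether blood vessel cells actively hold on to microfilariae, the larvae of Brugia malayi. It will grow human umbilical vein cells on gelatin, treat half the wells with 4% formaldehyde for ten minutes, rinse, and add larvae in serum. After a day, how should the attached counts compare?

Once again the reference is merely assumed to be passive, and anything it contributes will be deducted from the answer. The fixed cells are this experiment's dextran. One might expect them to hold fewer worms, but they can hold ten times as many or more, perhaps because fixation cross-links or uncovers attachment sites. Any active grip would be hidden, and living cells might even seem repellent. Findings vary between laboratories, so the increase needs checking locally.

Fixed wells therefore belong in a separate test of surface chemistry. To test activity, give unfixed cells sodium azide for two hours at 37°C, at the lowest inactivating dose that keeps the layer whole, then wash five times. Limited evidence suggests counts close to those on live cells. Before trusting such a match, confirm that the worms still move normally and that the cells are inactive both after washing and a day later.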